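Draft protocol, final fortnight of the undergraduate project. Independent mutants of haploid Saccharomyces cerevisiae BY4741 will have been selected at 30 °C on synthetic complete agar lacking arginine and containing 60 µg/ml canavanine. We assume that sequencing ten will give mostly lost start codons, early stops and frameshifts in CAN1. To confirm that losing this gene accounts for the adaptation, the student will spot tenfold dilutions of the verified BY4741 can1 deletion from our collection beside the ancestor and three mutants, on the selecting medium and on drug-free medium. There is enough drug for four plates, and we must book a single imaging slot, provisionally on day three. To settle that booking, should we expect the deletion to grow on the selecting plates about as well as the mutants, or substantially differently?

Canavanine enters yeast mainly through the arginine permease Can1, and resistance through loss of that permease is normally selected in haploids on arginine-free medium at about 60 µg/ml and 30 °C. The draft matches those conditions. BY4741 requires histidine, leucine, methionine and uracil, all supplied by this medium, but makes its own arginine, so deleting CAN1 should not starve it.

A different nitrogen source could matter, because a poor one such as proline induces the general amino acid permease Gap1 and offers the drug another way in. Ordinary synthetic complete medium contains ammonium sulfate, which keeps that route low, and any residual uptake would affect the deletion and the mutants alike.

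The deletion could also differ if the mutants owed their resistance to an altered protein or to an additional mutation. The sequences are still only assumed, but the expectation does not depend on them, since simple loss of Can1 is sufficient at this dose. A single plate selection gives little opportunity to accumulate further adaptations. Lost start codons, early stops and frameshifts should behave as nulls, as should the inactivating missense changes that may well appear among the ten. Removing the whole reading frame has no established growth penalty under these conditions, and the deletion is verified and in the same background, which leaves little concern about strain identity.

Prior exposure should give the mutants no appreciable head start either, because resistance comes from an absent transporter and needs no induction. The delay while existing permease is diluted out applies only to newly arisen mutants, and an established deletion has none to lose. All five strains fit on one plate, so the drug supply allows replication, and resistant spots are normally easy to score after two to three days.

With high confidence, the deletion should grow about as well as the three mutants on canavanine, while the ancestor fails apart from possible isolated resistant colonies in its densest spots. All five should grow similarly without the drug. Keep the imaging slot on day three.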